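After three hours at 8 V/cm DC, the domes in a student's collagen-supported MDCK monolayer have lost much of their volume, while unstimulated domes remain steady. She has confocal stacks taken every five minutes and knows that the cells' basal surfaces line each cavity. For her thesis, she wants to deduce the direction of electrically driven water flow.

Equating volume change with transport overlooks field-driven migration of the surrounding sheet. Over any interval, ΔV = T − M, where T is net inward transport and M is migration-associated loss, probably through the rim. Whenever M exceeds T, an inward-pumping dome shrinks, and averaging cannot remove M.

To make ΔV approximate T, titrate the PI3K inhibitor LY294002 around 25 µM until migration stops. Retain only domes with sham-level surrounding motion, and subtract the change in drug-treated shams. Expect inflation despite the basal lining. Claim direction only, since the inhibitor might itself alter T.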